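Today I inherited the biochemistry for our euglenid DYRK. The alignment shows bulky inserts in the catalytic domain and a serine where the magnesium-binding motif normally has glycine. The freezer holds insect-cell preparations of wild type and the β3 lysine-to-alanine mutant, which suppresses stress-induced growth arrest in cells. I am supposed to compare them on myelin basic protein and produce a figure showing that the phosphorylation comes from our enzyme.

My instinct is to pencil in an empty mutant lane, but that expectation comes from conventional kinases. With a core this odd, about half the activity could survive. The precedent is slim, so I need a measurement. Suppression of arrest does not help me, since a partly active protein can be strongly dominant negative and a dead one can leave cells unchanged.

If both lanes light up, I cannot distinguish residual activity from a contaminant. I therefore need more constructs from the start. I will order the loop tyrosine-to-phenylalanine change, substitutions at unusual loop positions and a catalytic-aspartate mutant. I will also try serine to glycine, because restoring consensus can itself damage activity.

After a wild-type time course, I will run equal amounts under linear conditions beside a mock purification, replicating enough to see twofold differences. From one unsaturated exposure, I will plot 100 × (mutant − mock) / (wild type − mock) on a shared linear axis.

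Low values for other mutants would argue against shared contamination. Whichever behaves well and sits near background becomes my control.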